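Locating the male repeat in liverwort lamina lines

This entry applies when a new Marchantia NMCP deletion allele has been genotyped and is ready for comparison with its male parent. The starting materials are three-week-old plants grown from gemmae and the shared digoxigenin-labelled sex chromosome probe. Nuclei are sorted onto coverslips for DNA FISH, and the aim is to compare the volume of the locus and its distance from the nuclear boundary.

Most people first fix strongly to preserve mutant nuclei, but this can extinguish the mutant's signal while the parent stays bright.

1. Start both at 0.1% formaldehyde (200 µL of 16% stock in 32 mL total), because repeat abundance does not ensure detection.
2. Test 0.3% and 1% in both, with time and temperature unchanged, since 0.1% is only a working value.
3. Select one concentration giving intact nuclei and high, comparable detection, so that altered nuclei are represented.
4. Confirm that the parental locus remains compact and peripheral, because light fixation must still preserve its structure.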